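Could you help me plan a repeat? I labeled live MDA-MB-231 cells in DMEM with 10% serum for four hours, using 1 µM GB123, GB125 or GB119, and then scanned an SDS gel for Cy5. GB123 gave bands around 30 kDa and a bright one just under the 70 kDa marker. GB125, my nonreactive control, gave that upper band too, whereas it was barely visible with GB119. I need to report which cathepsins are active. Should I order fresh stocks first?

Serum albumin runs near 66 kDa and can retain non-quenched Cy5 probes through SDS-PAGE without any warhead reaction. Strong signals from GB123 and GB125, with little from quenched GB119, fit that behavior, so keep your stocks.

Repeat each labeling after one hour with either 50 µM JPM-OEt or 0.1% DMSO. The upper band should stay. Assign cathepsin activity only to bands that JPM-OEt suppresses and GB125 leaves unlabeled. Supporting evidence is limited, so check the serum explanation by running probe incubated in complete medium without cells.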